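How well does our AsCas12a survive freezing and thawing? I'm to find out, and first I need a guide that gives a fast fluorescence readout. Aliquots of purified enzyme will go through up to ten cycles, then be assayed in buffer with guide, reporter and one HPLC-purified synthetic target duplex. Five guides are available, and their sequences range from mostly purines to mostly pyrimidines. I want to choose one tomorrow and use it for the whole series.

The obvious first move is to time all five guides on the pure duplex and take the fastest, and here that is the right one.

It goes wrong when a guide is picked in clean buffer and then used among lots of unrelated DNA. Random DNA slows some AsCas12a guides severalfold more than others, with purine-rich seeds generally affected least, so the order can change between the trial and the real assay.

My real assay, though, contains only purified enzyme, guide, reporter and a single purified target in buffer. There is no background DNA to distract the enzyme or get in the way of guide loading. The selection wells and the freeze-thaw wells will have the same composition, so the speed I measure tomorrow is the speed that matters. I have no reason to favour a purine-rich seed over a quicker guide.

I'll run the five with fresh enzyme in buffer, subtract the usual no-target controls, and use whichever reaches half its maximum fluorescence first for all ten cycles.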